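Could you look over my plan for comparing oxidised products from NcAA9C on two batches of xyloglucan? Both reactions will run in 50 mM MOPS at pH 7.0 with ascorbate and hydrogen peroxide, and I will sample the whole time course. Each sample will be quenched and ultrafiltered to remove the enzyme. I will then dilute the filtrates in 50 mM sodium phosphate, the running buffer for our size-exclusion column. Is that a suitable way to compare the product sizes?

Yes, that plan is suitable. Phosphate matters when NcAA9C is working in it. At pH 7.0 it slows the reduction of the copper by ascorbate about tenfold relative to MOPS, and it shortens the enzyme's life on xyloglucan, even though the initial rate looks normal.

Your enzyme does all its work in MOPS. By the time phosphate enters a sample, you have stopped the reaction and filtered the protein out. There is no enzyme copper left to reduce and no turnover to cut short, so it makes no difference how phosphate produces those effects. Here it simply carries finished sugars through a column.

Run the two xyloglucan batches with the same enzyme, substrate, ascorbate and peroxide concentrations, and take samples at matching times. Quench, filter and dilute them as you describe. Run your usual size standards, and overlay the elution profiles of the two batches at each time point to see how the products shift towards smaller sizes. Keep the 50 mM phosphate running buffer and go ahead with the comparison.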